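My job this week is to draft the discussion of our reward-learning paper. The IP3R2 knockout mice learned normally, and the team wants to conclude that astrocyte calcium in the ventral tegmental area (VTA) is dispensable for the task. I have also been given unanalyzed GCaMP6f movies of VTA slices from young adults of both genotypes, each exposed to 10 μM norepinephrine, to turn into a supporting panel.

That conclusion requires silent knockout astrocytes, which I cannot assume. Labs get conflicting VTA results, so I will first verify that our wild types respond. Then I will compare peak height, area and shape, using (F − F0)/F0 with a pre-drug baseline. On limited evidence, most knockout somata may retain a sustained rise about a third of wild-type height, and I must look for it in our movies. Such a signal might support learning, so normal behavior cannot rule these cells out. I will propose astrocyte-specific receptor knockdown as a more direct test.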